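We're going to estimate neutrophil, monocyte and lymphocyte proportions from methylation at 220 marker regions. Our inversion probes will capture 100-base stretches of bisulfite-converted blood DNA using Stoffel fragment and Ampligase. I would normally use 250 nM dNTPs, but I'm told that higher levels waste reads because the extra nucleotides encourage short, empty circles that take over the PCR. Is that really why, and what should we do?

That explanation is possible but unproven. Extra dNTP might instead impair correct capture. The share of reads with inserts can be lower at 500 nM than at 5–50 nM, but labs disagree in their results, so test your own blood DNA.

Begin with 50 nM and a 16-hour fill at 50 °C. Sequence duplicates of that alongside 5, 250 and 500 nM, comparing insert fraction and marker coverage at equal depth. If low dNTP improves only insert fraction, try size selection. If it improves both, switch, and if 250 nM does as well, keep it.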